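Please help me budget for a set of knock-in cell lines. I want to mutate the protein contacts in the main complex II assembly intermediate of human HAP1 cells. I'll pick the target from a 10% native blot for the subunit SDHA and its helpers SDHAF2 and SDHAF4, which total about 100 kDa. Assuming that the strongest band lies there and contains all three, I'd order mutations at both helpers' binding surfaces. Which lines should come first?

Ordering from that band could spend your budget on a contact that the intermediate lacks. Among purified human proteins on 10% native gels, SDHAF4-bound SDHA runs near 150 kDa. The 100 kDa position holds SDHA–SDHAF2, free SDHA and self-associated SDHAF4.

Because laboratories get conflicting patterns, calibrate yours first. Put verified complexes, single proteins and an SDHAF4 dilution series next to HAP1 extract on one cold gel, and blot full lanes for each component. Test both helpers by co-immunoprecipitation with SDHA. Then order lines only for contacts supported by both migration and binding.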